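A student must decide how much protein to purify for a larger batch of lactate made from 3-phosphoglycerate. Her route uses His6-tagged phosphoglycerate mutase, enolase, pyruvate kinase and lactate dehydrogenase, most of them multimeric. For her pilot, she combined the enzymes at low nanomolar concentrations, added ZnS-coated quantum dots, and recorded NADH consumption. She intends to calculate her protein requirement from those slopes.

Such curves arise as multimeric enzymes cross-link dots into clusters and pass intermediates to nearby enzymes. Each slope therefore reflects how the clusters were built as well as how much protein they contain.

**Question 1. Why might her pilot overestimate the protein needed?**

Premixing can sacrifice flux. Adding enzymes to particles in pathway order tends to give a faster cascade, whereas reverse order gives a slower one than premixing. Rapid, tight binding probably fixes each enzyme's neighbors on arrival, although that arrangement is unconfirmed.

**Question 2. How should she build the clusters?**

She should start with buffer and dots, then add mutase, enolase, kinase and dehydrogenase in turn, mixing gently and waiting 10 minutes after each. In parallel, she should add a quarter of the dots before each enzyme, spacing all additions by 10 minutes. This can raise flux further, presumably by incorporating more enzyme.

Laboratories have had mixed outcomes, so she should compare both with premixed and particle-free controls, in triplicate at identical enzyme concentrations. All receive the same final incubation, followed by substrate and cofactors. She should assay without shaking and keep the fastest.

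**Question 3. What remains before she sizes the batch?**

She should titrate dots at fixed enzyme concentrations, watching for precipitation, and choose enzyme ratios by simulation with constants measured on the dots.

To check channeling, she should extrapolate the linear part of the product curve to the time axis. Without channeling, this lag should be τ = Σ Km,j/(Vj − v0). Here v0 is the first enzyme's rate, and Km,j and Vj are each downstream enzyme's Michaelis constant and maximum rate, with every Vj above v0. Channeling should shorten the lag and protect flux from a free competing enzyme. Pooling separately loaded dots just before the assay should lower flux.

If an intermediate stays far below the next Km at a weakly driven step, she should split the cascade there, purify the intermediate, and feed it concentrated to fresh clusters.

Finally, she can divide her required production rate by the optimized rate per milligram. Benefits occur mainly at low nanomolar concentrations and early times, so she should confirm that rate under batch conditions.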